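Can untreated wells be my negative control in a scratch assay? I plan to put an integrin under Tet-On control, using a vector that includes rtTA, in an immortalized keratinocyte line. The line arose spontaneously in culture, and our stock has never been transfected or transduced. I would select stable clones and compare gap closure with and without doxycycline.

Yes. The hosts to be wary of are those immortalized with Tet-Off. In one such granulosa line, Tet-On clones can express without added doxycycline, probably because the earlier activator, tTA, remains. Your cells were never engineered, so they carry no Tet regulator and normal expectations apply.

Use tetracycline-free serum, do the routine check that each clone has a low baseline and induces well, and include doxycycline-treated parental cells for drug effects. Then run the assay with untreated wells as your off control.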